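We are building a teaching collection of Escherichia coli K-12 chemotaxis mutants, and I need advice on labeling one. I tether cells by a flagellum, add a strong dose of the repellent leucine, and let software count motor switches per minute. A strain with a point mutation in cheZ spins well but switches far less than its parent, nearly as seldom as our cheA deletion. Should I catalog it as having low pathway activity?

The usual approach is to compare strains at one strong dose and treat fewer switches as less signal, but switching can be rare at both extremes. CheZ is a brake that dephosphorylates CheY. Weakening it while adding repellent could leave so much phosphorylated CheY that the motor stays clockwise, whereas a cheA deletion stays counterclockwise. Your software would give both the same score.

First, titrate the parent, mutant and deletion from plain buffer through the dose at which the parent's response levels off. Sample closely around half that dose, and use the same time window after each addition because the cells adapt. Allow the mutant curve to start high and fall, and compare strains on both sides of any crossover. A severe allele may already switch rarely in buffer.

Second, weaken the pathway, which is the key test of cause. In Myxococcus this is done by deleting the nonessential amplifier FrzZ. In your cells, use a tunable promoter to lower CheY expression gradually, without eliminating it, and treat the parent likewise. If the mutant has excess signal, switching should return at intermediate expression. If it has too little, lowering CheY will not help.

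Third, leave out the leucine and activate the pathway with a receptor variant biased toward turning the kinase on. Choose one that still permits frequent switching in the parent. If it suppresses switching in your mutant, chemical toxicity cannot explain that collapse.

Fourth, verify the events, since sticking and wobbling can be scored as switches. Record fast enough to resolve each rotation, accept only true changes in rotational direction, and divide by tracked time. Note which way the quiet motors turn, which you can check in your existing movies today.

Excess signal remains a hypothesis for this allele until you have checked. If the motors sit clockwise and weakening the pathway restores switching, catalog it as overactive.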